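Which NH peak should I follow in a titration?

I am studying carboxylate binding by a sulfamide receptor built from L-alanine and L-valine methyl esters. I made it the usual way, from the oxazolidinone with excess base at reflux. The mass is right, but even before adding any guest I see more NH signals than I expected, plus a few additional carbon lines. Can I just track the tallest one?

You may have two diastereomeric receptors, because hot base can scramble amino ester stereocentres without changing the mass. Evidence is slim for this, and comes from other residues, so spike in the D-valine analogue and see whether the extra signals grow.

If they do, change routes. Heat the alanine ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride, base-free, for 24 hours at 60 °C with a gas trap. Isolate the crude chloride, add the valine salt in dichloromethane, chill, and add triethylamine last. Work up after half an hour at room temperature, then recheck.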